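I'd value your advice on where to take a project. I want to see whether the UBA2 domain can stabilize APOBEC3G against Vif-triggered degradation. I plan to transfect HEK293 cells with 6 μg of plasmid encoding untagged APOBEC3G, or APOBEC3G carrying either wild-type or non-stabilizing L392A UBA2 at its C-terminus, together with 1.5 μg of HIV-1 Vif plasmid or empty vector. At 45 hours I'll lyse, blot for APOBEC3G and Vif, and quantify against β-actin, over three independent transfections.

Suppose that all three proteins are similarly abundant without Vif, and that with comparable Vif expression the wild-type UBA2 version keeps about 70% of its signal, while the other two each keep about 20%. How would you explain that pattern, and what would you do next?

UBA2's stabilizing activity is most likely protecting APOBEC3G from Vif-driven degradation, probably by hindering proteasomal engagement. Could the extra domain simply be blocking Vif's access? The L392A fusion adds the same length of protein at the same position, yet falls to 20% just like untagged APOBEC3G, so tagging alone doesn't explain it. Similar starting abundance and Vif levels also argue against expression differences.

Next I'd run a cycloheximide chase to confirm a longer half-life, and use MG132, which should rescue the two sensitive proteins and narrow the gap. Then I'd compare ubiquitination to locate the protected step, and check that the stabilized fusion retains deaminase and antiviral activity.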